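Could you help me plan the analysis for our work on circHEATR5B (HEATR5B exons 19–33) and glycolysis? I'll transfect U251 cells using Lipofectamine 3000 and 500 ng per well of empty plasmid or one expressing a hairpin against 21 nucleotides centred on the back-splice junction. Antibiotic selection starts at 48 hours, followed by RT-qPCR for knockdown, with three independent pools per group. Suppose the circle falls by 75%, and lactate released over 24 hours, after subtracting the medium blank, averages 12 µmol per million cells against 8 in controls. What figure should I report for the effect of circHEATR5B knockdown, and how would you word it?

I get 12 divided by 8, or 1.5-fold, so the question is what that increase can be attributed to. Hairpin knockdown was developed for linear messages, and it relies on an accessible cytoplasmic target with a distinctive sequence. Exonic circles are generally cytoplasmic, Argonaute needs no free end to cut them, and the 75% fall shows that this one is accessible.

Could the hairpin also cut linear HEATR5B? Because it is centred on the junction, only about 10 or 11 nucleotides match at either site in the linear message, which is too little for efficient cleavage. I think substantial host knockdown is unlikely, and qPCR outside exons 19–33 would confirm that. Seed-mediated effects on other genes remain possible with any single hairpin. Nothing here points to one, though I would want a shifted junction hairpin or a rescue before making a firm mechanistic claim.

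I would report a 50% increase, without scaling it up for incomplete knockdown, since the response need not be linear. My wording would be: "In U251 cells, a junction-targeting shRNA reduced circHEATR5B by 75% and increased 24-hour lactate release by 50% relative to empty vector (12 versus 8 µmol per million cells, medium blank subtracted; three independent pools per group)." Add the confidence interval from the pools, and describe the result as consistent with circHEATR5B restraining glycolysis.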